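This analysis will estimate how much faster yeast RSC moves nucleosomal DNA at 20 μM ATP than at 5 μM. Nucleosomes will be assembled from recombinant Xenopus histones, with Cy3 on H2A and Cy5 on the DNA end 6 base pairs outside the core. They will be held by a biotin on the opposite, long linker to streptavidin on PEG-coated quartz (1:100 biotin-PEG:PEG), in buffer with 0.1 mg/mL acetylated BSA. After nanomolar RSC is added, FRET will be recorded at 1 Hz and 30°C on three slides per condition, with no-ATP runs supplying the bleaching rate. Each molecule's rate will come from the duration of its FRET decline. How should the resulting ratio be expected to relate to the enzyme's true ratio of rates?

RSC grips the nucleosome and pumps DNA around the octamer in ATP-driven steps. As the labelled end moves away from Cy3, FRET falls over a fixed stretch of DNA travel, so the inverse of the decline's duration is proportional to speed. The wait for enzyme binding is excluded, and bleaching appears as abrupt loss at a rate given by the no-ATP runs.

Could tethering distort the comparison? The long linker holds the core clear of a surface passivated with PEG and BSA, and sparse attachment leaves room for RSC. Poorer access would mainly delay the start of a decline, which is not being timed. Any proportional slowing would be shared by both conditions and cancel. To compress the ratio, the tether would have to introduce a slow, ATP-independent step during movement, which is unlikely with a flexible attachment and ATP this scarce.

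The mean rate at 20 μM divided by that at 5 μM will therefore be read as the enzyme's true ratio, within slide-to-slide uncertainty. It should approach fourfold if both concentrations are well below Km, and be smaller with partial saturation.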